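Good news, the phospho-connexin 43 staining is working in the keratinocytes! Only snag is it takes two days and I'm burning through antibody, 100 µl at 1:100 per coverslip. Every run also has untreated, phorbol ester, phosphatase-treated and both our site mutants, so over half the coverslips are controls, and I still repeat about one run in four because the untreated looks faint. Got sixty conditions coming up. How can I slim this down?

Cut the volume first, then the controls. Invert each 12 or 13 mm coverslip onto 25 µl of antibody on Parafilm in a humid box, which saves 75% at the same dilution.

- Retire the mutants from routine runs. If they've confirmed specificity, repeat them and the phosphatase control only for a new antibody lot or protocol change.
- Keep untreated and phorbol ester in every run, ideally in duplicate.
- Stop repeating runs just because untreated is faint. The antibody sees only the phosphorylated fraction, so for a phorbol-responsive site such as Ser368, low basal signal is expected even where connexin 43 is abundant. Pass runs on a clear phorbol response at fixed imaging settings, and recheck your rejected ones. Look inside the cells as well as at junctions, since phorbol ester can drive connexin 43 internalisation.
- Try 1:200 and 1:400 once, alongside two hours at room temperature versus overnight. If the phorbol response holds, you have a one-day protocol.

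For sixty conditions, I'd move to glass-bottom 96-well plates at 40 µl per well, after a small pilot to check attachment. At 1:200, sixty wells plus six controls need about 13 µl of antibody per replicate. Keep confluence, calcium and time since feeding consistent, since they affect connexin 43. If you need to detect decreases below baseline, keep a phosphatase well to define background.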